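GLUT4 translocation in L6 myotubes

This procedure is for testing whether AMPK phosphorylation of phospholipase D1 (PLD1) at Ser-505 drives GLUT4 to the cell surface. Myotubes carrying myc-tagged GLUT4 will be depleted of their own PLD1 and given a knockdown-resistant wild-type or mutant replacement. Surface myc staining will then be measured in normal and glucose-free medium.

The customary replacement would be S505A, but unconfirmed indications are that it lacks basal lipase activity. Failed translocation could then reflect a dead enzyme and reveal nothing about phosphorylation.

1. Use S505Q, because it retains basal activity while blocking AMPK phosphorylation and activation by glucose deprivation.
2. Compare unstimulated, vector-subtracted lipase activity with wild type at matched expression, to establish that the replacement works in your myotubes.
3. Confirm that phosphorylation and lipase stimulation are lost, since the test depends on both.
4. Attribute reduced GLUT4 translocation to Ser-505 phosphorylation only if these checks pass.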